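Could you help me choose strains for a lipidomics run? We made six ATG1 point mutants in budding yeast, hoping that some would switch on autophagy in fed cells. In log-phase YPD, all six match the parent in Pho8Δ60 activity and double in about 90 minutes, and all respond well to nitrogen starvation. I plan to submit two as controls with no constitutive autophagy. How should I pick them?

Most people would take the two closest to the parent, but these readings cannot identify an inactive allele. Growth keeps diluting the activated enzyme, so signal above background is roughly flux × doubling time / ln 2. Your cells hold only about two hours of flux. Equal growth rates shrink the gap between strains while background remains, and your starved controls escape the problem because they barely divide.

Retest under arrest before choosing:

1. Grow three log-phase cultures per strain, preferably in synthetic medium. Dilute to OD600 0.3, sample, and split.
2. Give one portion 200 mM hydroxyurea from a fresh 2 M stock. Keep the other dividing.
3. Measure activity per milligram of protein at four and eight hours, recording OD to confirm that growth slows.
4. Check that the parent stays at baseline and Sch9 Thr737 stays phosphorylated, showing that TORC1 remains active.

Pick controls from the alleles that stay flat. Any that climb may be the activators you wanted. This approach rests on one Atg13 allele, so include a known active strain if you can.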